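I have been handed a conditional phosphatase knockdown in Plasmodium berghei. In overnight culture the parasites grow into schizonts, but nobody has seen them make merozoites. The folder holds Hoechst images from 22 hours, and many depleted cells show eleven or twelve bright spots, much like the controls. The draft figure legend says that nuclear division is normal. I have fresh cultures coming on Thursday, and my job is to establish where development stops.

These cells never segment, and the final nuclear division accompanies segmentation. Since chromosomes separate inside an intact envelope, twelve spots could sit in six nuclei. Sharper DNA images would not tell me, so I need a second count.

I will count nuclear bodies on Giemsa smears every two hours until after controls mature, recording merozoites separately. At the same late time point, I will stain an aliquot with Hoechst 33342 for ten minutes at 37°C, count "Hoechst foci", and measure schizont DNA content by flow cytometry. Both counts get bins of 2–5, 6–10 and more than 10, with 100 schizonts per stain and condition in each of three experiments.

Provided the stains roughly agree in segmented controls, I can compare knockdown with control within each stain. Normal DNA and many foci with few Giemsa nuclei would suggest a failed final division. Two low counts would suggest incomplete replication if DNA is low, or impaired segregation if it is normal. Normal values throughout would point to segmentation alone.

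The evidence for this reading is thin, and Giemsa can merge crowded nuclei. I will report both counts and image the envelope before that legend asserts anything.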